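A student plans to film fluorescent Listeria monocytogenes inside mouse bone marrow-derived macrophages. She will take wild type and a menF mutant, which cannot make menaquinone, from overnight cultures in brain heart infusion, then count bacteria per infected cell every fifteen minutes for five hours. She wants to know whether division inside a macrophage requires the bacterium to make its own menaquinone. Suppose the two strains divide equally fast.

**What would a quick "synthesis is unnecessary" get wrong?**
It would miss a real defect. This mutant multiplies normally for hours after rich broth, but poorly after menaquinone limitation, whether you film it or plate it.

**What should she add?**
She should grow both strains overnight in minimal medium with 25 ng/ml menaquinone, infect with equal viable counts, and film with and without 50 μg/ml menaquinone, scoring divisions after entry.

**What if only the limited mutant slows, and supplementation rescues it?**
She should report a requirement that depends on prior menaquinone supply.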